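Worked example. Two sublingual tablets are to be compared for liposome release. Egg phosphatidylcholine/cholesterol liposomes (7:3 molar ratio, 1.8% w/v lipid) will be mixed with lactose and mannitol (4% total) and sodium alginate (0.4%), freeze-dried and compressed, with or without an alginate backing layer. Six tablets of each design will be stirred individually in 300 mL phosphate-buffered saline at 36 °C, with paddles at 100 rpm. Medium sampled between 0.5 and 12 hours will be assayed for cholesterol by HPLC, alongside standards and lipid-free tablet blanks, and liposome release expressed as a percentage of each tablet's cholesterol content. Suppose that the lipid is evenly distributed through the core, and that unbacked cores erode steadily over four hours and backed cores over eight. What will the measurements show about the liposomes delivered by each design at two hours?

Let's start with what we are counting. Cholesterol is almost insoluble in buffer, and there is no detergent or protein to pull it out of the bilayers, so it travels with the phospholipid. With lipid spread evenly through the core, the fraction of cholesterol released should follow the fraction eroded. That gives us two hours out of four for the unbacked tablet and two out of eight for the backed one.

Now, could drying and compression wreck the vesicles, leaving us measuring debris? We have roughly 2.2 g of sugar and polyol per gram of lipid. Lactose forms a protective glass, although mannitol tends to crystallise and helps less, so some fusion and leakage are plausible. But to change our answer, a large share of the lipid would have to emerge as something other than vesicles. Egg phosphatidylcholine is fluid at 36 °C and spontaneously forms closed bilayers in excess water, and 30 mol% cholesterol is well below the level at which crystals separate. Even damaged membranes should therefore reseal as liposomes. Their size and trapped contents may change, but we aren't claiming to measure either.

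Could we lose liposomes during sampling? A fine filter could retain enlarged vesicles, so we should take well-mixed samples and dissolve them in solvent before any fine filtration. Stirring at 100 rpm should keep them dispersed. A 100 mg core would contain roughly 5 mg of cholesterol, giving about 4 to 9 µg/mL at two hours, which is workable by HPLC.

So we expect about 50% release from the unbacked tablets and about 25% from the backed ones, and we can reasonably read that as liposome release. The backing halves the fraction delivered into the medium at two hours.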